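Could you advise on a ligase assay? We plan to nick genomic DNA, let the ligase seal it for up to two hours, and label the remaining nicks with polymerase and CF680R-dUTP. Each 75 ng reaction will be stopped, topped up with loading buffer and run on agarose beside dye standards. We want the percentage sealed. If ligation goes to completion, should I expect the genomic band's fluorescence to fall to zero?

Your percentage assumes that just one fluorescent species occupies that stretch of gel. Whenever a mixture is sorted along a single axis, components can coincide, and their sum is attributed to the familiar one. Mass spectrometrists meet this in natural organic matter, where a perfectly symmetrical peak given one formula may contain several compounds of nearly equal mass.

For you, the familiar component is labeled DNA, which dwindles as the ligase works. Anything contributed by the dye stock would stay constant. I would therefore expect a plateau above zero, which you might interpret as nicks that cannot be sealed. I can't predict its height.

The reason I expect it is that CF680R-dUTP comes with fluorescent impurities that move with genomic DNA on agarose. Good separation from free nucleotide doesn't exclude them, and your standards can't correct for them. Spin each stopped reaction through a P30 gel-filtration column, then load the flow-through. Include full-dye controls without DNA and without polymerase, both before and after the column. The uncleaned pair will show the size of the false floor, and the cleaned pair should be close to blank. If they aren't, repeat the cleanup before interpreting a plateau.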